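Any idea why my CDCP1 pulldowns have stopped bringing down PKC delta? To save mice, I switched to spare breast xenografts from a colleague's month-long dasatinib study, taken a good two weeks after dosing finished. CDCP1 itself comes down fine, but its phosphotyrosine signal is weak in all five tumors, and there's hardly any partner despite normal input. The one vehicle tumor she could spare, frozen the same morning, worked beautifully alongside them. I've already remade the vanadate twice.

The dasatinib history is the likeliest cause. PKC delta binds CDCP1 after Src family kinases phosphorylate it, so weak phosphotyrosine would explain the missing partner. Your vehicle tumor largely clears the buffer, vanadate included.

Dasatinib leaves plasma within hours, but after weeks of dosing, Src family kinases and their substrates, including CDCP1 and PKC delta, can stay less phosphorylated in breast xenografts for one to three weeks, even in growing tumors. Whether this reflects retained drug or a lasting change in the tumors is unclear.

- To confirm, blot inputs for Src pY416, total Src, CDCP1 pY734 and PKC delta pY311. Also compare the roughly 135 and 70 kDa CDCP1 bands with the vehicle tumor, since the cleaved form is often more heavily phosphorylated.
- Less likely, the treated tumors may be more necrotic or have waited longer before freezing. Dasatinib itself can lower phosphotyrosine broadly, so if that and phospho-ERK are both down, check histology and try viable rim before blaming handling.

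Low phosphorylation of Src and both substrates with normal total protein would support persistent suppression, although one control is too few to judge its size.

For routine pulldowns, ask around for untreated or vehicle tumors, or use the cultured parental line, which also saves mice. Keep aliquots of the good vehicle lysate as your positive control. Confirm the dosing dates with your colleague and tell her what you see, since persistent suppression could matter to her study.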